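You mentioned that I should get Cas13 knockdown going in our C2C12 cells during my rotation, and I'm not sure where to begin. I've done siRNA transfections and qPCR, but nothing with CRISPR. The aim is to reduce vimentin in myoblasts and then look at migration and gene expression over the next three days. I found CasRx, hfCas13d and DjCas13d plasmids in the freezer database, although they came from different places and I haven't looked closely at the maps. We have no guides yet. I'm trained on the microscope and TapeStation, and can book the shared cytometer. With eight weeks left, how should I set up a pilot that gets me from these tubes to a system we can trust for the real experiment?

I'd pilot hfCas13d and DjCas13d side by side, since abundant targets like vimentin can trigger collateral RNA cleavage, especially with CasRx.

Spend two weeks on whole-plasmid sequencing, optimising transfection and cloning three Vim guides (23 nt, designed with TIGER) plus a non-targeting control. hfCas13d uses the CasRx guide scaffold, while DjCas13d needs its own.

In weeks three and four, transfect 500 ng DNA per well in 24-well plates, including untargeted mCherry, with vimentin siRNA as your benchmark and fallback. Check delivery by cytometry, enriching if it's below about 70%. Keep cultures subconfluent to prevent differentiation.

Run qPCR and cytometry at 48 hours and check protein through 96, since vimentin lingers. Look for two guides giving 70% knockdown with normal growth and unrelated transcripts. At similar knockdown, choose the enzyme retaining most mCherry relative to its own non-targeting control, probably hfCas13d. Don't choose or reject either by TapeStation, since DjCas13d can disrupt many genes with rRNA intact, while hfCas13d can fragment rRNA yet disturb fewer. mCherry may miss damage with endogenous targets, so confirm by RNA-seq if possible. Repeat once, leaving three weeks for migration and expression.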